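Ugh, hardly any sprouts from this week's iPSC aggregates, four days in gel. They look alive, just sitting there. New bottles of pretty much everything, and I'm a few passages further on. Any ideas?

My best bet is one of the new bottles, with the gel first and the VEGF second. Healthy iPSC vascular aggregates usually sprout within two or three days, and a few extra passages rarely stop them on their own.

If you use collagen I and Matrigel, a new lot can differ in concentration and need a different amount of NaOH. Recalculate from the label, check the pH is about 7.4 and mix on ice. Also check the VEGF dilution, and reconstitute with carrier protein as directed. Today, feed half your stalled wells with known good VEGF-A and FGF-2 (100 ng/mL each is usual) and, if you use serum, the old lot. Sprouts within two or three days would point to the medium.

The other real possibility is that the aggregates never became vascular, since new CHIR or BMP4, or a change in starting confluence, can weaken mesoderm induction. Stain a few for CD31 or VE-cadherin, alongside a good batch if you have one fixed. Look inside them too, since aggregates short of VEGF and FGF-2 can still build vessels internally with little early sprouting. Plenty of positive cells points to the gel or sprouting medium. Very few suggests failed induction, so use fresh stocks and try CHIR at your usual dose and about 2 µM either side.

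For the next run, split one batch of aggregates four ways, crossing old and new gel with old and new sprouting medium. Borrow working reagents if yours are gone. Thaw an earlier passage now so you can run it alongside, and keep aggregate size the same as in your good runs. If only the later cells fail, go back to the early bank and test for mycoplasma and karyotype changes. If everything fails, repeat the induction with a colleague's proven reagents.

I'd give this plate until day seven, or a few days longer if there are vessels inside, but start the next batch without waiting. Write down the lot numbers before the old bottles get thrown out, and save any dregs for the comparison.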